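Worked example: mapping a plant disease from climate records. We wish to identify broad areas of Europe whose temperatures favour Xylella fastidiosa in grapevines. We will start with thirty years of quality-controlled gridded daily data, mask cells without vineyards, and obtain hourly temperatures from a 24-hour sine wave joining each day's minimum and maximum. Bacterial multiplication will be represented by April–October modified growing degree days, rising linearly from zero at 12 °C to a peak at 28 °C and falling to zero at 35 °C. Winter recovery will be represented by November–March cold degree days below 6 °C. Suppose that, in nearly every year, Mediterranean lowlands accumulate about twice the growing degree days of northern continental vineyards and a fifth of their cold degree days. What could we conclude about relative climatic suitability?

Degree days add up temperature exposure over a season. The modified growing total weights each hour by how well it supports bacterial multiplication, while the cold total measures the winter chilling that helps infected vines recover. Infection is most likely to persist where the first is high and the second is low.

Real days do not follow a perfect sine wave, since mornings usually warm faster than evenings cool. Could this distort the comparison? The curve is anchored to each day's actual minimum and maximum, so the errors mainly affect the intervening hours and partly cancel. The remaining bias might be roughly several percent of a seasonal total, and somewhat more where temperatures often sit near a threshold. That could shift a marginal boundary on the map, but it cannot plausibly produce a twofold difference in growth and a fivefold difference in chilling. The reconstruction is adequate for this comparison.

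Both indices point the same way, and they do so in nearly every year. Mediterranean lowlands allow more multiplication during the growing season and offer much less winter curing, so infections are more likely to become chronic. Northern continental vineyards combine less bacterial growth with a greater chance of recovery.

We conclude that Mediterranean lowlands have consistently more suitable temperatures for X. fastidiosa in grapevines, making them the higher priority for surveillance. Actual outbreaks would also require introduction of the bacterium and vectors to spread it.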